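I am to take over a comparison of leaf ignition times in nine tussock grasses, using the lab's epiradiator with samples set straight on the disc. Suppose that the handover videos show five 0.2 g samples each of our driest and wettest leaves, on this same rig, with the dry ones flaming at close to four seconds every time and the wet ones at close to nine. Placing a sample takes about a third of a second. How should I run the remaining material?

The thing I'd worry about with direct contact is losing the delay altogether. On a 500 W epiradiator, grass leaves put on the disc flame immediately, and the species comparison then has to move to wire mesh 1 cm above it.

But those videos would answer that worry for our rig. Even the dry leaves wait about twelve times as long as placement takes, the repeats agree, and the footage covers both ends of our moisture range. Repeatable delays that clearly exceed handling time are exactly what direct contact has to deliver. I don't need to explain why our setup gives them in order to use it.

So I'll hold the heater setting, airflow, cut length and 0.2 g mass to those in the videos. I'll randomise the running order, film at 25 frames per second, and divide the frame count from placement to first flame by 25. Fresh and dried leaves will be analysed separately, with individual plants as replicates. All nine species will go on the bare disc.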